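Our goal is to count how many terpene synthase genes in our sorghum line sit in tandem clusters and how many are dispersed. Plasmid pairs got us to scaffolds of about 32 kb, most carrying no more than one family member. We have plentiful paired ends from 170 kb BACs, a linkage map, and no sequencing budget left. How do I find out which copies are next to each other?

Order your scaffolds against another sorghum cultivar's independent assembly before using the BACs. Even a fragmented draft will serve. Your BAC pairs reach about five scaffolds ahead, so however plentiful, they can split neighbors among interleaved chains and make clustered genes look dispersed.

Check collinearity against your map, chain alignments into unique anchors, and join scaffolds falling consecutively on one of the cultivar's scaffolds, with two supporting observations each. Copy order, orientation and rough spacing, never sequence. Then add BAC links and count clusters, flagging those that rest solely on borrowed order, which can conceal rearrangements.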